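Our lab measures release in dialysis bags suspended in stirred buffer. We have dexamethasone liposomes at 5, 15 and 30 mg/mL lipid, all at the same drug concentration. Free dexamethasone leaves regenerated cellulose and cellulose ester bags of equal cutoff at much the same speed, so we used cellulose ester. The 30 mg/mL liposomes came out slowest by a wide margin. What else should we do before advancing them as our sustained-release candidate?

Find out whether they are still slowest in the other tubing. A dialysis wall touches the liposomes just as a Franz cell membrane does, and vesicles that collect on it may delay drug transfer. Your free drug control contains no vesicles, so neither its agreement between bags nor its lead over the liposomes clears the tubing.

Dialyze all three formulations and free drug in both materials, about six bags apiece, keeping area, fill volume and stirring equal. Give the 30 mg/mL sample priority. Correct for withdrawn samples, and fit rate and lag the same way throughout. Then empty and briefly rinse each bag, cut it up, sonicate it for 15 minutes in ethanol and measure the dexamethasone.

Work out the rate ratio between materials for each formulation, with confidence limits. Steady ratios and little retention support your ranking. Ratios that move with lipid level, or a changed order, implicate at least one tubing. Abandon any material showing slower transfer together with longer lag and more retained drug, and test the outer buffer for lipid before trusting the faster one.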